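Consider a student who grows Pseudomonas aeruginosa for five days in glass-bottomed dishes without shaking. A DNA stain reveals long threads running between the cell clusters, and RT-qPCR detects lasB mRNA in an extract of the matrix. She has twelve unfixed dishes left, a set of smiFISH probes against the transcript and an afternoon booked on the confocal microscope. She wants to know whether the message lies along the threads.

Her instinct will be to preserve the threads perfectly, but intact threads give little or no signal. Their DNA is complexed with the RNA, probably through base pairing, and keeps probes out. Some of it must be removed first.

She should incubate separate dishes for 30 minutes at 37°C with RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL. A suitable buffer is 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. After a water rinse and 15 minutes in 40% formamide in 1× SSC, the dishes are hybridised overnight at 37°C, washed and stained with TOTO-1.

The right concentration is the smallest that reveals the transcript clearly while the threads remain unbroken. Expect severalfold brightening around 0.05–0.1 mg/mL, with fragmentation beginning at the upper end. Scrambled-probe and knockout controls need equal digestion, since untreated threads would be dark anyway.

Experience with this technique covers only a few transcripts in one laboratory strain, so she should judge it against her own untreated dish.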